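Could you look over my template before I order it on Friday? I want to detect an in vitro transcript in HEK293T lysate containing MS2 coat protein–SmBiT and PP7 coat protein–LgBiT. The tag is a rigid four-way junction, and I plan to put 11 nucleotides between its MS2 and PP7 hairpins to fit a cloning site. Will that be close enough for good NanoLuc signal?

Move the cloning site outside the tag and order the 69-nucleotide M-3-P: MS2, a 3-nucleotide spacer, then PP7. Closeness alone does not predict brightness in this junction. In lysate, 3 nucleotides is bright, your 11 is dark, and 21 recovers some signal. Helical twist probably points the halves apart, although the dark tag could instead misfold. If you later change the reporter, scaffold or spacer, compare spacers by measured brightness at matched RNA amounts, avoiding excess. For Friday, keep your fusions and order M-3-P with MS2 first, since reversing the hairpins abolishes signal.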